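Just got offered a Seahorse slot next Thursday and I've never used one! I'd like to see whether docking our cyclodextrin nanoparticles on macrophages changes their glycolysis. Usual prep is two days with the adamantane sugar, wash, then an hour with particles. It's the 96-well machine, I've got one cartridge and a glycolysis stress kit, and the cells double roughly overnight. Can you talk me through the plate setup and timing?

I'd label in dishes and reseed on Wednesday so the cells don't overgrow. Compare untreated, sugar only, particles only and both, with at least six wells each.

The adamantane sugar itself can activate macrophages and raise glucose uptake, at least in RAW 264.7 cells, so sugar only is your baseline for docking. Also give labeled cells particles preblocked with amantadine, which should reduce docking. The adamantane cage probably causes the activation, which you can check in spare wells using cells given amantadine or plain ManNAc for two days.

1. On Tuesday morning, start the sugar, matched vehicle and any two-day controls.
2. On Wednesday, seed about 20,000 cells in 80 µL per Seahorse well, maintaining the treatments. Leave the four corners with medium only. Rest the plate for an hour at room temperature for even settling. Hydrate the cartridge overnight at 37 °C without CO2, following its calibrant instructions.
3. On Thursday, prepare warm XF medium, pH 7.4, with 2 mM glutamine and no glucose. Wash off the sugar and add particles for an hour.
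4. Wash gently twice into XF medium, finishing at 180 µL. Incubate for 45 to 60 minutes without CO2.
5. Meanwhile, load port A with 20 µL of 100 mM glucose, B with 22 µL of 10 µM oligomycin, and C with 25 µL of 500 mM 2-deoxyglucose, including the corners. Allow 20 minutes for calibration.
6. Run three measurements at baseline and after each injection, about 90 minutes altogether, then normalize to nuclear counts.

A docking effect would appear as particles changing glucose-induced acidification more in labeled than in unlabeled cells, with preblocking shrinking that change. With only one cartridge, test seeding densities beforehand, aiming for 80 to 90% confluence. Seahorse wells have about a third of the usual area.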